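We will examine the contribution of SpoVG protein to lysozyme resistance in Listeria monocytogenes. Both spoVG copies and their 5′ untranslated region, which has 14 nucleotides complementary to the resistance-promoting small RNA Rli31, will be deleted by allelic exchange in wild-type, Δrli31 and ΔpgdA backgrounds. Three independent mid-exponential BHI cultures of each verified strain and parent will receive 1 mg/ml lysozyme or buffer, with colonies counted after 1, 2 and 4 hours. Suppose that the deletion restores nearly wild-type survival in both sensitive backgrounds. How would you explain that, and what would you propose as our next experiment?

Lysozyme kills by cleaving peptidoglycan and by damaging the envelope as a cationic protein. Listeria resists it partly through PgdA, which deacetylates peptidoglycan and makes it a poorer substrate, while Rli31 promotes resistance through regulation. A second deletion that restores survival to these mutants has removed something that was contributing to their sensitivity. The buffer controls and parental strains allow that rescue to be distinguished from a difference in growth.

Because this deletion also removes a sequence complementary to Rli31, one might attribute the rescue to loss of the RNA element. For example, the untranslated region could sequester Rli31, so that deleting it frees the small RNA to promote resistance. That explanation requires Rli31 to be present, however, and the rescue is nearly complete in Δrli31, where there is nothing to pair with or release. Lost pairing cannot explain that result, and the similar rescue in ΔpgdA gives no reason to invoke a separate mechanism.

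The best explanation is therefore that SpoVG acts against lysozyme resistance, and that removing it enables protection requiring neither Rli31 nor PgdA. The ΔpgdA result is especially informative, because increased expression of that enzyme cannot be responsible. SpoVG probably regulates other envelope properties, such as wall modification, cross-linking or surface charge. Rli31 might normally restrain SpoVG, but the two could equally act in parallel, and suppression alone does not order them in a pathway.

Next, I would restore the spoVG coding sequences at a neutral chromosomal site in both suppressed strains, with expression near the native level, and repeat the 1, 2 and 4 hour killing assay alongside empty-vector controls. Sensitivity should return. Comparing gene expression and muropeptide profiles in those matched strains would then help identify what protects the cells when SpoVG is absent.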